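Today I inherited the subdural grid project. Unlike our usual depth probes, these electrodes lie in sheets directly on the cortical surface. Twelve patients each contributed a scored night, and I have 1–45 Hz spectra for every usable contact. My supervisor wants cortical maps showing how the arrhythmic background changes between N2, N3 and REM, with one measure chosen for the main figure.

My first thought is to colour the contacts by slope. But these are still intracranial spectra, so I should expect a plateau followed by a fall. If the plateau ends earlier in N3, a line will steepen there even when the fall itself is unchanged.

I will check the plots for that bend, then fit peaks together with log10 P(f) = b − log10(k + f^χ) at each contact. The main figure will show knee frequency, k^(1/χ), where I anticipate a clear drop in N3. I will mark contacts whose knees land outside the fitted band.

The three χ maps will probably look alike, and I must not treat that as a bug. There is no reason for them to favour N3 as broadband slopes do, or REM as 30–45 Hz slopes often do. They can go beside the straight-line maps in a supporting figure.

Since exact equality has not been established, I will set an equivalence margin now and test it with patients as the unit.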